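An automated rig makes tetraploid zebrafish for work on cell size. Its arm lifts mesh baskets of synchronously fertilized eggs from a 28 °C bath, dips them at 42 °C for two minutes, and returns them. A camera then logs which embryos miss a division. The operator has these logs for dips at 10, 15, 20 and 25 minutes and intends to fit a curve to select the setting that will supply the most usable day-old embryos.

Consider what a usable embryo must pass through. Heat starting at time t blocks the second centrosome duplication while DNA replicates, giving a clean stall with probability S(t). A stalled embryo then looks normal at one day with probability H(t). From N eggs, the expected number usable is therefore

U(t) = N × S(t) × H(t).

The camera measures only S. Maximizing it would suffice if H were constant, but H depends on the stage heated. It peaks for about two minutes between pronuclear fusion and first prophase, near 18 minutes. Dips at 15 and 20 minutes hit sensitive stages on either side, so interpolation cannot recover that peak.

It follows that H must be measured directly and finely. Locate the end of fusion in unheated embryos stained for DNA, α-tubulin and γ-tubulin. Program dips two minutes apart around it, plus the customary 13 and 22 minutes, across several clutches. Retain clean one-cell and two-cell stalls, maximize U/N, and verify 100 chromosomes in spreads. Later survival cannot guide the choice, because tetraploids die by about five days whatever the setting.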